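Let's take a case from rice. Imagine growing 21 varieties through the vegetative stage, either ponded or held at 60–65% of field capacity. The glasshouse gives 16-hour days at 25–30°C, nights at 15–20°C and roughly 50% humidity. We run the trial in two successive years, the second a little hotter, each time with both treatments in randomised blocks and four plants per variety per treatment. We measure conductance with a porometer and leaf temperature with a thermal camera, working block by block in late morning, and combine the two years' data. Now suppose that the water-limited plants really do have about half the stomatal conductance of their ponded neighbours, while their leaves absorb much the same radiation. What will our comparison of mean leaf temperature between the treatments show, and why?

We will find that the water-limited plants have warmer leaves, by roughly 1–2°C depending on light and airflow. With half the conductance they transpire less, so less of the absorbed energy leaves through evaporation, and they warm until convection and radiation shed the remainder.

We might wonder whether combining a hotter year with a cooler one could mislead us. For that, the treatments would have to be unevenly spread across years, or the effect would have to reverse. Here both treatments share each year and block equally, and slightly hotter air still leaves the ponded plants cooling themselves more. The gap may vary in size between years, but its direction will hold.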